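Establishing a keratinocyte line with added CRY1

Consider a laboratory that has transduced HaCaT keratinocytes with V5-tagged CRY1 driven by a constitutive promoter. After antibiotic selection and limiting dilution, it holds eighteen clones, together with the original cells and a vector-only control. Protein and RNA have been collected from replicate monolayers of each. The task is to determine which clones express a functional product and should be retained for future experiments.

For many transgenes, one simply retains clones with more protein than the parent. That rule is unsafe for a repressor that controls its own supply. By inhibiting CLOCK-BMAL1, CRY1 reduces transcription of its native gene and of the PER genes, whose products protect it from breakdown. Total CRY1 can consequently settle below the starting level even when its mRNA is up by an order of magnitude and its targets are more firmly repressed. The cells need not be detectably rhythmic. **Increased total protein must not be required at any stage of screening.**

Begin with a V5 blot to establish that full-length product is present. Faint clones pass this test.

Second, probe equal amounts of lysate for CRY1 itself, resolving the slower tagged species from the native one. Expose for a signal near or below parental, and quantify both bands and their total. Loss of native protein suggests that feedback is operating.

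Third, measure the direct target DBP in every V5-positive clone. Relative expression equals 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct difference less that of the control. CRY can repress glycolysis, so the reference gene must lie outside that pathway. All cultures should share one format, as growth in suspension can depress CRY1.

Fourth, examine the remaining loop. PER1 and PER2 should decrease, whereas BMAL1 should increase, presumably through loss of its NR1D repressors.

Finally, rank clones by repeatable DBP repression and conformity to this pattern, deriving cutoffs from control variability. Reject those without tagged protein or a target response. Where total protein is low, test for silencing by measuring total CRY1 mRNA and check for epitope masking by the tag.

Support for the decrease in abundance is narrow, and destabilization is unproven. Low protein is therefore permitted but never required. Verify the pattern in independent clones, and report increased activity without implying increased abundance.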